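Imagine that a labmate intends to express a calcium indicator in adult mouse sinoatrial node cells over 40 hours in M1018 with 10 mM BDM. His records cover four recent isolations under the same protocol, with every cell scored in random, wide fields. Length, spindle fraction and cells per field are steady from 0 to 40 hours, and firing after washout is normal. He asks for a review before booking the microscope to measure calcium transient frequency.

His plan is sound. The usual concern with adult mouse sinoatrial cells in M1018 and BDM is that they shorten and round up by 40 hours, leaving a handful of fresh-looking cells that give a false impression of the dish. Where that happens, 20 µM (S)-nitro-blebbistatin is the way to keep them long and spindle-shaped. Experience with BDM is not the same in every lab, however, which is why the choice rests on a lab's own whole-field scores.

He already has those scores, for this protocol and the full culture period. His fields were random and included every cell, so the steady spindle fraction does not come from picking favorites. Stable lengths show that the elongated cells are not shrinking, and stable counts show that rounded cells are not simply floating away. Normal firing answers the question of function.

He should keep his medium and book the microscope. At 40 hours, he can wash out the BDM as usual, record the indicator signal, and divide each cell's number of transients by the recording time.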